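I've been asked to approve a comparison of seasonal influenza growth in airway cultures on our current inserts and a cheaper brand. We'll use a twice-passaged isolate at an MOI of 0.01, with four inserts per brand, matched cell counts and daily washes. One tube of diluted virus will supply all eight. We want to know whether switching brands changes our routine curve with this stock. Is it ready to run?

A passaged isolate at a single dose makes me pause. Materials matched on a stated strength can differ in unstated contents, and the results then follow the batch. Such an isolate can look weaker than a plasmid-rescued virus at 0.01 while equalling it at 0.001, probably because of defective particles. Ranking those two would call for a dose series anchored at 0.001.

But that confusion requires different stocks in the two arms, and mine come out of the same tube. Both brands get the same mixture at the same dose per cell. If their curves separate, the cultures are responding differently to it, which is just what we want to know.

I'll approve the plan at 0.01 and compare log titres between brands, allowing for repeated sampling.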